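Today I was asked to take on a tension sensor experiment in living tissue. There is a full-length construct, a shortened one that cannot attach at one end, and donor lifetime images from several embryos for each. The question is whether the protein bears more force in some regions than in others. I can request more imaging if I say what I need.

What would convince me that the shortened construct represents no force? It would have to localise like the sensor, remain constant between regions and have the lower mean lifetime, with relaxation moving the sensor its way. Most such controls do read lower. Two nuclear envelope sensors in mouse embryos are exceptions, too thinly documented to predict mine, but enough to rule out subtracting blindly.

I'll therefore request Rho-kinase inhibitor and vehicle groups, expecting inhibition to shorten the sensor's lifetime, and stretched samples, where either mean or spread could respond. I also want a donor-only construct to set the zero-FRET ceiling.

The fitting needs thought too, because a component-averaged lifetime would partly map autofluorescence. Where a whole-field fit supports a fast component, I'll lock its lifetime when fitting individual structures and use only the slower lifetime. One automatic cutoff rule will keep late background out.

Whichever way the control falls, my claim will rest on regional differences within a sensor shown to respond to force, replicated across embryos.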